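## Monolayers can give the wrong direction

When you model skin inflammation, psoriasis-like cytokines raise myosin light chain (MLC) phosphorylation in keratinocyte monolayers but lower it in reconstructed human epidermis at 24 hours. Matching tissue stiffness does not remove the mismatch, because monolayers also show the rise on soft gels.

Junction disruption and nuclear YAP entry occur in both models, so reading either as increased myosin activity is unsafe. In monolayers, both occur even while myosin is inhibited.

## Measure in stratified tissue

Allow about two weeks plus sectioning. In untreated reconstructed epidermis, diphosphorylated MLC outlines cell borders, as in healthy skin. Cytokines weaken this pattern, as in psoriatic skin.

1. Seed 250,000 keratinocytes per insert in 0.5 mL growth medium. After three days, switch to 3D barrier medium, airlift 24 hours later, and culture for 10 days.
2. Treat for 24 hours with IL-17A, IL-1α, oncostatin M, TNFα and IL-22 at 10 ng/mL each, keeping untreated controls.
3. Fix overnight in 4% formaldehyde, cut 5 μm paraffin sections, and retrieve antigen in 10 mM citrate, pH 6.0, at 95°C for 30 minutes.
4. Stain for mono- and diphosphorylated MLC and quantify background-subtracted intensity per field. This is only a proxy for force.
5. Score the YAP nucleus-to-cytoplasm ratio separately, and assess junction proteins in parallel cultures at 48 hours.

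## Why the models might differ

Weakened junctions may be unable to anchor force in tissue, whereas monolayers can pull on focal adhesions. Alternatively, cytokines may reverse the differentiation that builds junctional phospho-MLC. Culture conditions could also shift the timing, so add earlier samples when the early response matters. Measuring directly in tissue works whichever explanation holds.

## Check and limits

For a different system, compare treated and untreated tissue and monolayers across several independent cultures, confirming stimulation by a rise in IL-8. Where the directions differ, trust the tissue; where they agree, use monolayers provisionally for that condition.

The tissue decrease rests on immunostaining of epidermis made from the N/TERT line. The monolayer rise holds in that line on 0.5–50 kPa gels, and also occurs in primary keratinocytes. The phospho-MLC response is untested for primary-cell epidermis, differentiated monolayers, single cytokines and other time points, so assume neither agreement nor reversal there.

By default, use monolayers to follow the direction of junction and YAP responses to this cytokine mix, and base claims about epidermal myosin phosphorylation on direct measurement in stratified tissue.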